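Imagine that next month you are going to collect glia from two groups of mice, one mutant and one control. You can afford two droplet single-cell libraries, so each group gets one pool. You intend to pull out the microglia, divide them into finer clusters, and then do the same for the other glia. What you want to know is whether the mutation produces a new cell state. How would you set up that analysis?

Remember that PCA sees only the genes you hand it. Most of you would strip out the mitochondrial, ribosomal, sex and dissociation genes and feel finished. I want you to write down two more, Cmss1 and Cdk8. In mouse glia, they can be higher in one library across cell types, even after you correct for ambient RNA. Feed that difference into PCA and it can bend your subclusters toward library identity. You may then think you have found your mutant state.

So, for each cell type, select your variable features, subtract those two along with your usual list, and only then run PCA. Leave the count matrix alone. You don't need a pilot test, because this is a good bet with a very small price.

Could the difference be real? Yes, and it could also be technical. Your two libraries differ in mice and preparation as well as genotype, so they can't settle that. Leave the pair out of the features, and get replicate libraries before you credit either change to the mutation.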